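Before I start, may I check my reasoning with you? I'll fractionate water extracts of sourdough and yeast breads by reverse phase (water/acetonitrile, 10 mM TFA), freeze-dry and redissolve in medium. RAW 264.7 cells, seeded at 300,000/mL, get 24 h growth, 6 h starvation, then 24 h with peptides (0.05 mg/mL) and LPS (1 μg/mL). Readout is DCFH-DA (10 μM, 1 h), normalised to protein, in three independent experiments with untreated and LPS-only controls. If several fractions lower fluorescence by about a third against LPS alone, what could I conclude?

From the macrophage's position, the sequence is a day of growth, six hours of starvation and a day of strong stimulation before the probe arrives. Starvation and crowding affect its redox state, but the LPS-only cells share that history, and a clear rise over untreated cells would confirm that they remain responsive.

An injured cell could cleave or retain less probe and so look protected. However, 0.05 mg/mL is a modest dose for food peptides, roughly 50 μM at 1 kDa. Detached cells largely drop out of both fluorescence and protein after washing, so a false reduction of a third would require substantial injury among those still attached, across several fractions. That is unlikely, and comparable protein per well would make it less likely still.

The cell also meets whatever survives fractionation. Freeze-drying removes acetonitrile and most free TFA, leaving trifluoroacetate counterions at roughly 0.1 mM or less. Buffered medium easily accommodates this, and it is unlikely to explain an effect of that size.

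The reasonable conclusion is that these fractions reduce LPS-associated intracellular oxidant activity, as reported by DCF, by about a third at this dose. The reading stands as evidence of cellular antioxidant activity, and a parallel viability measurement would be a simple confirmation. It does not distinguish direct scavenging from weaker LPS signalling or stronger cellular defences, and any advantage for sourdough requires direct comparison with the corresponding yeast bread fractions.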